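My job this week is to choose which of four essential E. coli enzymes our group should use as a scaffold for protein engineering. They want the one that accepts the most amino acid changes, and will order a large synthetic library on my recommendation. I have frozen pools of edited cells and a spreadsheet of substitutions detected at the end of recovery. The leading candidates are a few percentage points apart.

The order depends on a ranking I cannot trust yet. Broken variants can outlast recovery, and the apparent winner may just be the gene that sheds them most slowly. That alone could explain such a narrow lead. I will thaw all four pools and grow them through about 15 more generations, sequencing every five at matched depth per variant. If any pool is still losing variants, I will extend them all. Once losses level off everywhere, I will calculate detected over designed substitutions at that common generation and choose the scaffold from those values.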